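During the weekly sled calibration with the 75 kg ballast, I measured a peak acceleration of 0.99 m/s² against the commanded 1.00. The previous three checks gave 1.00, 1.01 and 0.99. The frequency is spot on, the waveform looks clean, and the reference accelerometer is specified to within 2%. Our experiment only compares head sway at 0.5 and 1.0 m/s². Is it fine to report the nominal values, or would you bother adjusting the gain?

Report the nominal values and leave the gain alone. Your four checks average 0.998 m/s² and all fall within 1% of the command, with no sign of drift. That is inside the reference accelerometer's 2% specification, so an adjustment would only chase measurement noise. It is also negligible beside the twofold difference between your conditions.

In the methods, you could write: "Nominal peak accelerations were 0.5 and 1.0 m/s². In weekly checks with a 75 kg ballast, measured peaks at the higher setting were 0.99 to 1.01 m/s² (reference accelerometer accuracy ±2%)." If you haven't already measured the 0.5 setting, add one run at the next routine check so that you can quote both.

Keep the same gain for the whole study, so everyone gets the same stimulus. It helps to write a tolerance in the calibration log, say 3%, and investigate only if a repeated reading falls outside it, the values move steadily in one direction, or the waveform changes. On these numbers, you can carry on testing.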